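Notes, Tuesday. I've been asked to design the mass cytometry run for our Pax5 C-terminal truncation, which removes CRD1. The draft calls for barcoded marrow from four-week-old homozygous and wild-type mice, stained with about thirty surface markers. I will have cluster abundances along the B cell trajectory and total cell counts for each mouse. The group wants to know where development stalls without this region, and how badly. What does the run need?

It needs a second dose of the mutant. Homozygous deletions removing CRD1 give two to three times the normal Pax5 in pro-B cells, whichever instrument counts them. Over a null, the level is closer to normal and development is more impaired, so the draft could undersell this region.

I'll request Δ/+ × +/− matings alongside the Δ/+ intercross, and barcode Δ/−, Δ/Δ, +/− and +/+ together. One channel goes to intracellular Pax5, using an antibody within residues 154–284, which the truncation keeps. Within each stage I'll subtract the signal of non-expressing cells and divide by the corrected wild-type value. My pro-B definition must work without CD19, as the worst mutants mostly lose it.

Partial compensation by surplus protein is the likely explanation, but I can't treat Δ/− as the true answer. A single weakened copy might fall short as Pax5 first comes on, and neither +/− mice nor adequate staining in survivors rules that out. I'll plot both doses with their protein levels, claim any block they share, and label differences as dose-dependent.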